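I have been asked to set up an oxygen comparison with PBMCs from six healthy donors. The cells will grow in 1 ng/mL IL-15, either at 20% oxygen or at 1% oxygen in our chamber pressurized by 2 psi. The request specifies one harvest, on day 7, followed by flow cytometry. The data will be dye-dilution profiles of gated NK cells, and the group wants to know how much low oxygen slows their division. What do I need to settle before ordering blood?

The harvest day deserves a moment, because these are the conditions in which a week can hide an effect. Against K562, hypoxic NK cells in such cultures give less CD107a and IFN-γ on day 3. By day 7, CD107a has equalized and IFN-γ is higher in hypoxia. If I were looking for suppression of those responses, I would challenge on day 3. For a claim about killing I would also measure target death, since hypoxic enriched NK cells still kill poorly on day 7 with normal CD107a.

My readout, though, is division. The dye records divisions accumulated over the whole culture, and a week gives the cells time to produce several peaks. Day 7 suits this job, so I can follow the request.

First, I will label each donor's PBMCs with the tracking dye before splitting them, so that both arms start equally bright. I will check a sample for uniform staining and keep some unlabeled cells for background fluorescence.

Second, I will seed matched wells at the same density in 1 ng/mL IL-15, place them at the two oxygen settings, and give both the same feeding schedule.

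Third, on day 7 I will stain for viability, CD3 and CD56, add counting beads, and acquire both arms with identical settings. I will gate live, single, CD3-negative, CD56-positive cells and locate the undivided peak.

Fourth, I will assign generations, starting from zero. Dividing the cell count in generation i by 2 to the power i gives the number of founding cells it represents. The mean of i, weighted by those founder counts, gives the average number of divisions per founder.

Finally, I will report that average and the live NK count for both arms, paired by donor. I am booking the cytometer for a single harvest on day 7.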